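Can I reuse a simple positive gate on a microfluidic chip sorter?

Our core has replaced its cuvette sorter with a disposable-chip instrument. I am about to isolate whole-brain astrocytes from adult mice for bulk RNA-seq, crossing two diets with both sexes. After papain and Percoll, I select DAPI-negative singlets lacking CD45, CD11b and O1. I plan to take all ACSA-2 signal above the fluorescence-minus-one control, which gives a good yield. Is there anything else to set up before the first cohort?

A profile from that gate would credit astrocytes with RNA from neurons and blood vessels. Your control shows where background ends, but above it lie both ACSA-2-high astrocytes and an intermediate population containing debris and contaminants. These come from the suspension, so changing sorters does not remove them.

The neuronal part is easy to overlook because adult neurons mostly die during dissociation. However, fragments lacking nuclei can register as live singlets, and the library will include whatever RNA they hold. Your exclusion antibodies address immune cells and oligodendrocytes only.

Set up the new instrument as follows.

1. Retain your current upstream gates. Oligodendrocytes stain weakly for ACSA-2, and myeloid Fc receptors can bind the antibody.
2. Split the positive events into high and intermediate regions.
3. Plot each region on forward versus side scatter, or your instrument's equivalent. Use their different distributions to refine the dividing line.
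4. Before the cohort, prepare pilot RNA from high events alone, both regions together and unsorted suspension.
5. Run qPCR for Aldh1l1 and Slc1a2, the neuronal genes Snap25 and Tubb3, and the endothelial genes Pecam1 and Tie1. Move the boundary upward if either contaminant remains poorly depleted.
6. Collect only high events for the experiment, using identical criteria for both diets and sexes. This is the step that matters most, even though it lowers your event count.
7. After sequencing, inspect the same markers as log2 transcripts per million, adding Mog, Pdgfra and Pdgfrb for oligodendrocytes, their precursors and pericytes.

This can leave neuronal and endothelial signals very low without adding CD31. The support is a limited set of markers, with no general contamination percentage, so let your pilot tell you the size of the effect. Strict gating may also sacrifice dim astrocytes, and you should confirm that diet does not shift ACSA-2 staining.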